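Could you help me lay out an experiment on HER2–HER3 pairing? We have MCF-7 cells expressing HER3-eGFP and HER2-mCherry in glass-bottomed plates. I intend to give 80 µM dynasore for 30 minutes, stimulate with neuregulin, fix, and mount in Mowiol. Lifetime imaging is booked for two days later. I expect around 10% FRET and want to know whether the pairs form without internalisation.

Run a pilot before committing to dynasore. Its own green and red fluorescence can linger through fixation, permeabilisation, borohydride and rinsing, then seep across the Mowiol. Your 2 ns donor could appear closer to 0.7 ns, swamping the 0.2 ns change you expect. How much remains at your dose is uncertain.

1. Prepare wells containing no cells, untransfected cells and HER3-eGFP alone, with and without drug. Mount them, wait your two days, and inspect both channels without background subtraction.
2. Express the counts that dynasore adds to untransfected cells as a percentage of expressing-cell counts. About 15% could imitate your entire effect, so require far less.
3. If it fails, use dominant-negative dynamin or pilot another inhibitor. Drug-treated donor wells expose the contamination but won't reliably correct it, because its weight depends on each cell's brightness.
4. In the main plate, give each row donor-only wells and calculate E = 1 − (lifetime with acceptor/lifetime without).
5. Excite eGFP with polarised light. Distrust any shortened lifetime accompanied by increased mCherry-channel anisotropy.
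6. Verify that neuregulin no longer drives your receptors into vesicles.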